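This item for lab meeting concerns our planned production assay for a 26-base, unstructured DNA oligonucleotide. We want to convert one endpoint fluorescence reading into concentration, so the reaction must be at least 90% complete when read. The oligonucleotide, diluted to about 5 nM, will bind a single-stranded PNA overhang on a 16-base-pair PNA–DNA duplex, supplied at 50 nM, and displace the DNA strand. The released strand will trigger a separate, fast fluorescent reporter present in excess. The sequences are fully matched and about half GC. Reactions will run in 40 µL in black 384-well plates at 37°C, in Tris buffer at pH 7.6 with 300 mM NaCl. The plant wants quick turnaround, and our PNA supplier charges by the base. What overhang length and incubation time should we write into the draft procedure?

The target leaves room for an overhang of 26 − 16 = 10 bases. Experience with all-DNA displacement would suggest economising at about six, where rates typically approach a plateau of around a million per molar per second.

The probe stays above 50 − 5 = 45 nM, and 90% completion requires 2.3 reaction time constants. A five-minute read therefore needs a rate constant of 2.3/(45 × 10⁻⁹ × 300), or about 1.7 × 10⁵ per molar per second. That looks comfortable, provided the DNA benchmark transfers.

Target folding, mismatches and reporter delay are excluded by the design. The great stability of the PNA–DNA duplex is not a net thermodynamic obstacle either, since one PNA–DNA duplex replaces another.

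Kinetics are less certain. The benchmark involves a charged DNA overhang and a DNA–DNA helix. Neutral PNA can collapse into a compact coil, and its more stable base pairs may open more slowly during branch migration. Slower migration would give the target more opportunity to fall off a short overhang, particularly at 37°C. Stronger PNA binding may compensate, but that cannot be assumed, so saving four bases risks a substantially slower assay.

A thirty-minute incubation lowers the requirement to 2.3/(45 × 10⁻⁹ × 1800), or about 2.8 × 10⁴ per molar per second. An ordinary calibration would not verify this, because with excess probe even an unfinished reaction gives a linear standard curve. A released-strand standard would bypass displacement entirely.

The draft should specify a ten-base overhang and thirty minutes. Completion above 90% is likely, though confidence is moderate without a measured rate. Before approval, one replicated time course with 5 nM target in the production plate should confirm that the thirty-minute signal reaches 90% of its final plateau, and shorten the incubation if the data allow.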